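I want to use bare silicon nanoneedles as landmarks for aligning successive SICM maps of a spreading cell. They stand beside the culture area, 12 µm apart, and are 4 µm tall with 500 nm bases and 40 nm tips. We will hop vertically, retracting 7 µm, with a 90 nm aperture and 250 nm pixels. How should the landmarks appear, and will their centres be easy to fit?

The obvious fear is hitting a needle while moving between pixels, but a 7 µm retraction clears them comfortably.

I am more concerned that your landmarks offer almost no surface facing the probe. When an instrument records position only after its signal crosses a threshold, an object that disturbs the signal too weakly is left out, and whatever lies beyond it is recorded instead.

Here the threshold is the current setpoint. Your walls lie about 3° from vertical, and the tips are narrower than the aperture and far smaller than a pixel. Such walls probably obstruct too little current to halt the descent before the substrate does. So expect a nearly flat patch where you hoped for broad peaks. The cell could image well throughout, and you would still finish with no landmarks for separating its movement from drift.

Sharp, steep needles can disappear in vertical hopping mode, and finer pixels won't make their walls more detectable. Change the direction of approach, tilting both the pipette and its hopping axis to about 33° above the substrate. For your height, allow hops exceeding 7.3 µm, say 9 µm, and keep the cell edge out of the roughly 6 µm shadow behind each needle. The needles will resemble steps until you correct the slope and rotate the data into substrate coordinates, so fit positions only after that. The evidence for this behaviour is limited, so try your settings on a known array before plating cells, and inspect it afterwards for damage.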